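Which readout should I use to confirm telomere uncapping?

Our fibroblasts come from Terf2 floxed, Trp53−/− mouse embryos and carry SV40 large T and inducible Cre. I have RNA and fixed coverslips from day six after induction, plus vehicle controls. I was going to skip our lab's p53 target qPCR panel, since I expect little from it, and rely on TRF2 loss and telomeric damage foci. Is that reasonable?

Your embryos were Trp53−/−, and that settles it. Go ahead as planned.

Expecting a quiet p53 panel goes wrong when large T is the only thing holding p53 back. Such fibroblasts still make the protein, and days of signaling from uncapped telomeres can induce its targets despite the inhibition. Your cells have no functional p53 to activate, however strong or prolonged the damage becomes. There is therefore no reason to predict a coordinated p53 response, and the panel would be a poor test of whether uncapping worked.

Use the RNA to measure Terf2 against the vehicle controls, with a primer inside the deleted region. On the coverslips, stain for 53BP1 or gamma-H2AX together with a telomere probe, and score colocalized foci in both groups. These foci form upstream of p53 and do not require it.

If you later profile expression, an individual gene such as Cdkn1a may still move, since other regulators act on it. A flat p53 target set overall can be read in the ordinary way, as a consequence of the genotype.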